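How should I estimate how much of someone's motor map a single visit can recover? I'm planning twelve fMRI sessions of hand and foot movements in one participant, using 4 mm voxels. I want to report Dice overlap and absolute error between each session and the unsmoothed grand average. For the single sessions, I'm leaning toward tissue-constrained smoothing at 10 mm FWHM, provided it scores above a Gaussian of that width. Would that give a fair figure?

You could end up understating what one visit can do. With 4 mm motor data at 6–12 mm FWHM, constrained smoothing does outscore a Gaussian, but no smoothing outscores both on your two metrics. This is true of uncorrected maps against an unsmoothed average containing the scored data, so the ranking could shift with an independent reference.

You need that independent reference anyway, because shared noise flatters agreement. Compare each session with the average of the other eleven. Do this unsmoothed and with both filters at 3, 6, 9 and 12 mm. Keep your chosen metrics, since correlation can improve while Dice and error worsen.

Before attributing anything to tissue boundaries, remember that the constrained filter averages fewer voxels at the same FWHM. How much of its lead comes from that is unknown. Run white noise through both on your participant's grid, shrink the Gaussian until gray-matter variances agree, and rescore this approximately matched pair.

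Report the unsmoothed, held-out score as your baseline, and claim a benefit from smoothing only where it beats that figure.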